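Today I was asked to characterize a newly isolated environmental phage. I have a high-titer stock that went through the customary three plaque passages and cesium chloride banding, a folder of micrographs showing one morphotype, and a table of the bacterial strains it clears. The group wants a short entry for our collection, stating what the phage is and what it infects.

Most people would copy the table under a new phage name, perhaps after picking one more plaque for safety. That would not reassure me, since two different phages can recur in the same plaque, band together and look identical. How often this happens is unknown, but the table could be pooling their hosts. My provisional entry will say that the stock clears these strains and may hold more than one phage.

What I need most is a genome count. I will have DNA from nuclease-treated particles of this stock deeply sequenced, then assemble the whole clean read set de novo. Keeping only the best contig would defeat the purpose, so I will go through every viral contig and the unmapped reads.

A lone genome covering essentially all viral reads earns a single name. Several genomes call for a specific PCR for each, run on fresh plaque lysates and uninfected host. Anything carrying one marker gets propagated and resequenced, while persistent partners get listed together. Finally, I will verify hosts by dilution plating, adding quantitative PCR to identify which member of any mixture multiplies.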